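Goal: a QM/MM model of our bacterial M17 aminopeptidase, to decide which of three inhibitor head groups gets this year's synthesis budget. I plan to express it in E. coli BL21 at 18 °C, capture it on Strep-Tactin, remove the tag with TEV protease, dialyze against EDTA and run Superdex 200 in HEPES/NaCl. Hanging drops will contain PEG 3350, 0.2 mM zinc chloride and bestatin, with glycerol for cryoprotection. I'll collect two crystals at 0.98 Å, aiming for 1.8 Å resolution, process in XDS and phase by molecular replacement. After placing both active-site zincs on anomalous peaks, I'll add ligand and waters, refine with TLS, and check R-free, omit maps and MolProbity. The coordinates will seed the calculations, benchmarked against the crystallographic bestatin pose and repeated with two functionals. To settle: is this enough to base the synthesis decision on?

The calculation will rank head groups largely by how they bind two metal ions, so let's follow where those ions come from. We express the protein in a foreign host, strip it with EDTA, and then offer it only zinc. Does that guarantee zinc in the sites? Only if the host's metal actually leaves, and the recipe cannot tell us that. It has been found experimentally in an M17 enzyme that manganese from E. coli can remain at both sites despite EDTA and added zinc, though how often is unclear.

Our checks would probably pass anyway. Manganese also gives anomalous peaks at 0.98 Å. With 23 electrons against zinc's 28, it refines as zinc at about 0.8 occupancy or with a higher B-factor, barely affecting R-free or MolProbity. Omit maps do not name elements, the bestatin pose may be similar, and both functionals inherit our assignment. We could rank head groups against the wrong metal.

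Before modeling, we should record X-ray fluorescence from a back-soaked crystal, looking for manganese at 5.90 keV and zinc at 8.64 keV, and collect a second dataset from it at 1.305 Å. There, zinc peaks fall to about a fifth while manganese peaks grow. The supported element then seeds the calculations.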